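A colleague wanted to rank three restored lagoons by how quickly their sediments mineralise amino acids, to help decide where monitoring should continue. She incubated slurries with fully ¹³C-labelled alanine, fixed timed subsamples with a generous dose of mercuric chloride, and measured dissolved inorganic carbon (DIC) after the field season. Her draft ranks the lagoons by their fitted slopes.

Comparing slopes is standard, but it assumes the poison worked. Surviving cells may have respired alanine in storage, flattening slopes through early vials or steepening them through late ones.

She needs remaining labelled alanine measured in unpoisoned portions frozen at each time point, even if that requires new incubations. Excess ¹³C, meaning DIC multiplied by the ¹³C atom fraction above natural abundance, cannot exceed three times the labelled alanine consumed. She should remove and report vials exceeding that bound beyond combined measurement error, then rank again. This catches large failures but can miss small ones.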